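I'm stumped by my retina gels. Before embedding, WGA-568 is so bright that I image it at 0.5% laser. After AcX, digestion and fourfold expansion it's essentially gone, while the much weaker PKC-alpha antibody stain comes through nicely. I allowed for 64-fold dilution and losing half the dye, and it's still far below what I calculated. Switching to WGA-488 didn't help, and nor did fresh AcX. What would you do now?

My best bet is that the WGA isn't getting anchored and washes out during digestion. AcX needs free amines, WGA has few lysines, and the sugars it binds generally aren't anchored. That would explain why the antibody survives and why neither swap helped. Losing half is an antibody figure, and WGA can lose far more, however bright it starts.

Retention varies between labs, so I'd image one piece after AcX, after gelation and after digestion, before expanding in water. Keep the settings fixed and compare total background-subtracted signal from the same anatomical volume.

- If the signal drops at digestion, anchoring is poor or proteinase K is cutting the dye free. Try a shorter digestion, checking for distortion.
- If it drops before gelation, the lectin is dissociating during incubations. Finish the PKC-alpha staining first, then postfix straight after the WGA washes with 0.1% glutaraldehyde in PBS for 10 minutes and wash well. This adds autofluorescence.
- If it drops at gelation, suspect radical damage, though that's unlikely with these two dyes.

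For poor anchoring, stain with biotinylated WGA at 5 to 20 µg/mL, then acrylamide-modified streptavidin at 10 to 20 µg/mL, each overnight with thorough washes, before AcX. The streptavidin joins the gel and holds the pattern even if WGA leaves. After digestion, wash out the protease, add a biotin-coupled dye at about 1 µM overnight, wash and expand. Pilot these starting amounts beside your direct stain and a piece without WGA, which reveals endogenous biotin.

Alternatively, replace proteinase K with heat and SDS denaturation, wash out the SDS thoroughly, and stain the retained glycoproteins with WGA at 10 µg/mL overnight. Recheck PKC-alpha if you take that route.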